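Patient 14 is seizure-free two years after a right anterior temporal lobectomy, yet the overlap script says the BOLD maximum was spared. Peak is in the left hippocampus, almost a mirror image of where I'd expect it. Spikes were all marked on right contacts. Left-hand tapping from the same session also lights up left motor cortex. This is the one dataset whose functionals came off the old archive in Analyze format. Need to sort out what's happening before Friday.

The functionals are almost certainly left-right flipped. Analyze doesn't store orientation reliably, and left-hand tapping should activate right motor cortex, so your peak probably belongs in the right hippocampus.

- Reconvert from the original DICOMs with dcm2niix if they survive.
- Otherwise, confirm the tapping hand in the session log, then flip a copy using fslswapdim with -x y z and set its NIfTI orientation. Flipping both data and header cancels the correction.
- Verify sides independently by matching electrode artefacts or ventricular asymmetries on the mean functional to a trusted structural.
- Redo registration, statistics and overlap. Tapping should now activate right motor cortex and left cerebellum.

Check that the corrected peak really lies within the cavity, since posterior hippocampus is often spared, and document the correction.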